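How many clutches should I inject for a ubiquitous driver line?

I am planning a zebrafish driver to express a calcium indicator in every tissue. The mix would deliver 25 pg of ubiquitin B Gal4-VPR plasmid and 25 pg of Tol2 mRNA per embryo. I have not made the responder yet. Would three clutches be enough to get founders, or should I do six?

Neither will get you there. In that setup, Gal4-VPR protein kills essentially all embryos by day five, even with only 15 pg of plasmid. Swap the DNA-binding domain for QF's and most survive, with similar early activation. Founders are then obtainable, though still hard work.

Keep the dose moderate, because very large amounts of QF-VPR do some harm too. Check indicator brightness in every line, since ubiquitous ones can be too weak, perhaps owing to copy number, insertion site or promoter strength. Build QF-VPR and put your indicator under QUAS.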